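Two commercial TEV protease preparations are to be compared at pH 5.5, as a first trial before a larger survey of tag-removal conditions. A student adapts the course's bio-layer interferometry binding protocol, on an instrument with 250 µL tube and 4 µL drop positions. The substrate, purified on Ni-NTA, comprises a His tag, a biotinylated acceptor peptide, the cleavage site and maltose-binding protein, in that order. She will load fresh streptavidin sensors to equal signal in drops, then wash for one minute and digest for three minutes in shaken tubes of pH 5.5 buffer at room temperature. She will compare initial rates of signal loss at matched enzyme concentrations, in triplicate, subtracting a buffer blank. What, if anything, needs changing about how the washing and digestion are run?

Signal loss will measure cleavage if the anchor holds, the released fragment leaves, enough substrate is cut, and nothing else shifts the signal differently for the two preparations.

A His tag would hold poorly on nickel at pH 5.5, but nickel was used only for purification. The sensor attachment is biotin–streptavidin, which is stable at this pH. Cleavage leaves both tags behind and releases roughly 40 kDa of maltose-binding protein, so most of the loaded mass departs with no tag through which to rebind.

Evaporation and poor mixing could distort rates in a 4 µL drop, but drops serve only for loading, which is taken to equal signal. Washing and digestion use shaken 250 µL tubes, where a few minutes of evaporation and the dilution of released product raise no difficulty. The wash also introduces the digestion pH beforehand, and any remaining drift is shared by the blank.

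TEV protease is slower at pH 5.5, but initial rates do not require complete digestion. For illustration, 1 µM enzyme with an efficiency of only 500 M⁻¹ s⁻¹ would cut about 9% of the substrate in three minutes, giving a usable slope on a well-loaded sensor. Fresh sensors prevent carry-over, and triplicates will show the scatter.

That leaves signal from the enzyme preparations themselves, which a buffer blank cannot reproduce. Their storage additives should mainly cause an immediate offset, leaving the slope intact. Binding at the cleavage site should add little mass at concentrations well below the Michaelis constant, which is tens of micromolar or more. Nonspecific adsorption is less easily excluded, because the protease is positively charged at pH 5.5, and gradual sticking could mask part of the loss. Checking this takes only one extra dip per preparation.

The washing and digestion should therefore be run as planned. The single precaution is to dip a substrate-free, biotin-blocked sensor into each preparation at its working concentration, confirming that any slope is small beside the cleavage signal.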